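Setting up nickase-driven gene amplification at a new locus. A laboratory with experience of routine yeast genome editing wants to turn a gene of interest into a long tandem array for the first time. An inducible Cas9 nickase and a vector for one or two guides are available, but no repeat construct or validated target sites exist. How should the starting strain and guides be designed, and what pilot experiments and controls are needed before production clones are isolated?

Start with two or three identical head-to-tail copies and a single nick just outside the array. Expansion relies on a broken replication fork restarting in the wrong repeat, so a lone copy without flanking repeats is a poor substrate. Give each unit its own promoter, terminator and ideally a replication origin, aim for a few kilobases, and integrate at a neutral site near a well-characterized early origin. Use a recombination-proficient strain, keep burdensome genes repressed, and verify the structure by long reads.

Design about six guides in unique sequence within a few hundred bases of the array, covering both flanks and both strands. The best bet is a D10A nick on the leading-strand template, where the fork exits the array. Avoid targets within the repeat, which encourage contraction. Screen guides individually in the finished construct, since activity varies widely with sequence and position.

For the pilot, induce three transformants per guide for about three days, diluting daily with fresh inducer and plasmid selection. Include uninduced and no-guide controls, plus a validated CUP1 guide as a positive control if possible. Track generations and copy number by qPCR against a single-copy gene. If nothing expands, check nickase expression and guide activity, then try another locus.

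If one nick is too slow, pair the strongest guide with a moderate or weak one on the opposite flank. Unequal nicks can boost each other, whereas two strong ones may add little or fail. The best ratio is uncertain, so test several partners beside the singles and choose by copies gained per generation.

With the best guide or pair, screen 24 to 48 colonies, cure the plasmid and freeze promptly. Confirm tandem structure by long reads or pulsed-field gel, exclude aneuploidy, and test output and stability over a production-length passage.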